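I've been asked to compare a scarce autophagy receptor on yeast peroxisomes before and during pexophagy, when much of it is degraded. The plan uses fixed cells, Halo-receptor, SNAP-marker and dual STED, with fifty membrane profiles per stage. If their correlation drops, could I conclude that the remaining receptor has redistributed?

Movement between exposures would be the usual worry, but these cells are fixed.

Still, the stages differ in another quantity that affects my statistic, and such differences masquerade as the effect sought. I remember that scoring Arabidopsis by height under fungal infection can favour heavily colonised families, probably because development speed influences both traits.

My hidden variable is the amount of receptor left. Fewer molecules probably mean more random STED profiles, so loss alone could look like redistribution.

Even a recognisable rim of scarce receptor may be too sparse to correlate. I'll propose Halo, which labels more densely than SNAP, on the marker for STED, with receptor-GFP recorded confocally. I'll pilot the depleted stage, report intensity alongside r, and look for redistribution directly by comparing receptor on exposed membrane with that at organelle contacts.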